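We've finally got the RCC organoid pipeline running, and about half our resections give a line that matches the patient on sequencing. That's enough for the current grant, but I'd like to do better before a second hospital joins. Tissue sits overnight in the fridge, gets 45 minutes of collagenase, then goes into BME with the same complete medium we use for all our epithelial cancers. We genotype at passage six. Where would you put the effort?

I'd put most effort into the medium, with earlier genotyping to judge the results. Half is respectable for RCC, but rich epithelial media favour normal kidney cells. They benefit from A83-01 and R-spondin, which adult RCC generally doesn't need. First sort your failures: cultures that grew but didn't match suggest overgrowth, while those that never grew suggest tissue handling.

1. Split the next eight to ten cases at first plating between your current medium and a version without A83-01, R-spondin, Wnt or Noggin, where present. Keep EGF, which most RCCs need even with VHL loss. Plate adjacent normal kidney in both to check that the omissions hold it back. Compare verified tumour lines, since the gain is uncertain and no recipe suits every RCC.

2. Genotype at passage one or two, then confirm at six. A targeted assay for the patient's mutation reveals a falling tumour fraction weeks earlier. For mixed clear cell cultures, try sorting for CAIX.

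3. Compare same-day and overnight processing on a few divided specimens. If they perform similarly, the second hospital can ship overnight, with intact pieces submerged in medium at 4°C.

4. Leave the digest until last unless viability is poor. In that case, check from 20 minutes and stop at small clusters.

Before the new site starts, agree a one-page collection protocol covering two or three viable tumour regions, away from normal kidney, with collection times recorded. Cryopreserve spare mince from every case so that failures get a second attempt.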